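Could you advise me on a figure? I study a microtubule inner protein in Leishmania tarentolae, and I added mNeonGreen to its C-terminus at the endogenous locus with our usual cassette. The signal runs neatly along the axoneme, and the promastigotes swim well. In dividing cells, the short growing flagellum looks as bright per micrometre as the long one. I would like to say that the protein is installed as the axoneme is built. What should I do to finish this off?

Your priority is a second line, with mNeonGreen at the N-terminus and the native 3′ untranslated region (UTR) intact. In the related Trypanosoma brucei, C-terminal tagging can abolish a late protein's preference for the old flagellum while leaving it correctly localised. The cause may be replacement of the regulatory 3′ UTR or disturbed protein contacts. Good swimming excludes neither.

In both lines, choose dividing cells whose new flagellum is clearly shorter. Subtract background, divide new by old intensity per micrometre, and plot that ratio against new flagellum length.

If both lines stay near one, your claim is supported. If only the N-terminal line falls well below one, suspect late addition that your first construct concealed. Either tag can perturb a protein, so settle any conflict by staining wild-type cells with a specific antibody.

Evidence for this artefact is narrow, and it may not carry over to your species. The second line is how you check. Until then, say only that your fusion can enter growing axonemes.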